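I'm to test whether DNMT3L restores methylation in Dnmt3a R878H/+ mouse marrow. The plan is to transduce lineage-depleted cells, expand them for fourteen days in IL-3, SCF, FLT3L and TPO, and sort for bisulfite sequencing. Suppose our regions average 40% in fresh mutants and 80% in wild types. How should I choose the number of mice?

I'd be boosting an activity that the cells still partly possess. Whenever a system has its own supply, the untreated arm gets some treatment too, and the addition looks weaker than it is. Engineered E. coli given yeast extract make nearly as much butanediol without acetate as with it, because the extract already provides raw material.

My equivalent is residual DNMT3A, since R878H is dominant negative but leaves some activity. If I budget for a 40-point difference, I'll order too few mice and could dismiss a working cofactor.

These cells partly remethylate with empty vector alone, probably because cytokine culture keeps DNMT3A abundant, whereas Dnmt3a-null cells barely move. So I'll run a fourteen-day empty-vector pilot. Until then, I'll guess that culture closes a quarter to half of the gap, putting controls at 50–60%. I'll power for a difference of at most 20 points, which takes about four times as many mice, and score DNMT3L against controls harvested the same day.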